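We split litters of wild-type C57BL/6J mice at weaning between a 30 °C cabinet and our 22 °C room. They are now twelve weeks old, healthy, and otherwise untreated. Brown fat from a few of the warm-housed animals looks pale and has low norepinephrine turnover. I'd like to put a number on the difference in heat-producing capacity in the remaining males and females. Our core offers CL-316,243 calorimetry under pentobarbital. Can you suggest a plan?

Book the core's standard service. I would avoid pentobarbital if one group lacked sympathetic function body-wide, since such mice can respond poorly despite normal brown fat, probably through inadequate cardiopulmonary support. Yours are healthy, untreated wild types. Their nerves to brown fat are quiet because the cabinet is warm, and their autonomic reflexes remain available.

Keep each animal at its own housing temperature until testing, and mix the groups within sessions. After weighing and anesthesia, have the core record resting energy expenditure at 33 °C. They should then administer CL subcutaneously at 1 mg/kg and continue through the sustained response. For every mouse, subtract the resting value from the average over the same post-injection period. Model this increase as `increase ~ housing * sex + body mass`, and report the housing effect for each sex.

Expect a larger increase in the 22 °C mice, and read it as cold recruitment, which a short stay in the warm chamber will not undo. Afterward, collect brown fat for mass, respiration, UCP1, and respiratory chain measurements to document the tissue change.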